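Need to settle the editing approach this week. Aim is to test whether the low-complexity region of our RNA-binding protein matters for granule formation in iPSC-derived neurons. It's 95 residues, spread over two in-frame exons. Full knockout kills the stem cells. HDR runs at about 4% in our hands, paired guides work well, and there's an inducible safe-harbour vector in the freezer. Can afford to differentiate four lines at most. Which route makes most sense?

I'd use paired intronic guides to delete both exons at the endogenous locus. That plays to what works in your hands and preserves native expression, which matters because granule formation depends on concentration.

1. Confirm that joining the remaining exons preserves the frame, and that you aren't removing a localisation signal or known regulatory element.
2. Test two or three guide pairs as Cas9 RNPs, cutting at least 100 to 200 bp from splice sites where possible.
3. Pick about 48 to 96 clones. Screen for the deletion junction and loss of the internal sequence, then check copy number, since larger deletions can mimic homozygosity.
4. Verify splicing, karyotype, pluripotency and protein level, using an antibody that binds outside the deletion.
5. Differentiate two independent homozygous clones and two unedited clones from the same experiment, ideally three times each.

The main risk is that the region is itself essential. Plenty of heterozygotes with no homozygotes would suggest this, so start cloning full-length cDNA into the inducible vector now. You could then delete with the transgene on and withdraw doxycycline in neurons, checking for leakiness and for silencing during differentiation.

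If granules are lost, the deletion might also have disturbed spacing or a neighbouring domain. Before crediting the low-complexity sequence, compare transient rescue in the mutant neurons by wild type, an unrelated same-length replacement and smaller deletions across the region and its flanks.

HDR is only worth the screening if those exons also encode something you must keep, as biallelic edits will be scarce at 4%.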